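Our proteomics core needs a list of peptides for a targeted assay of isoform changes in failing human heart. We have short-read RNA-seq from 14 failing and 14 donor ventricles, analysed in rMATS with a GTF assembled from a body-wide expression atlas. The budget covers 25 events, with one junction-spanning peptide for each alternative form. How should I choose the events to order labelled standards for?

The natural first move is to take the 25 smallest P values and translate both forms. That risks buying standards for forms the heart never produces. rMATS takes its templates from your atlas, whose unexpressed isoforms can add many significant calls, mixing real events with absent structures. A tiny P value shows that counts changed, and some absent structures achieve one.

Make evidence for each form your entry requirement. Look for both complete paths in cardiac long-read data. Where that is unavailable, combine failing and donor alignments and require split reads over every junction defining either path. Never rely on summed inclusion counts, because your peptide could span the one empty junction.

To see which candidates depend on the atlas, rerun the same alignments with isoforms supported in either group, and compare coordinates, permitting the paths to trade labels. Atlas-only events remain eligible if both paths pass. Record the unsupported share of each list and its sensitivity to minimum read count.

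Then rank survivors by inclusion change and peptide suitability. The screening itself is unvalidated, so confirm both products by RT-PCR before ordering.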